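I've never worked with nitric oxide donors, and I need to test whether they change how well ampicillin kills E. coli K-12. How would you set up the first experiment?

I'd run a time-kill with DPTA NONOate, whose roughly three-hour half-life at 37 °C suits ampicillin killing.

1. Measure your ampicillin MIC, then grow cells to OD600 0.2 in LB with 50 mM MOPS, pH 7.4. Do the same in minimal medium with 0.4% glucose. LB can hide protection, apparently because cells retain more of the proton motive force that supports killing.
2. Dissolve the donor fresh in ice-cold 10 mM NaOH, since neutral pH starts NO release.
3. Set up vehicle, donor, ampicillin (10 times MIC) and combination cultures in each medium. Try 0.25 and 1 mM donor, added 15 minutes before ampicillin.
4. Sample at 0, 1, 2 and 4 hours, wash, and spot tenfold dilutions for colony counts.

Stalled growth may also protect, so follow OD too. Keep volumes and shaking identical because oxygen consumes NO. Confirm any effect on three separate days, including fully decomposed donor to control for breakdown products.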